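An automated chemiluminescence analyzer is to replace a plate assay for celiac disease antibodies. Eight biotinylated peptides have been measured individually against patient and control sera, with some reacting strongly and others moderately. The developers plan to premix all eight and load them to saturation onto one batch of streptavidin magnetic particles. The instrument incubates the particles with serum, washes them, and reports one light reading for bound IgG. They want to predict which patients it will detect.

The light comes from antibody that survives washing. An IgG attached by both arms stays bound much longer than one attached by a single arm, but it needs two recognizable peptides within reach.

On a particle bearing one peptide, every neighbor qualifies. With N distinct peptides in equal amounts, the chance of an identical neighbor is about 1/N, here one eighth. Adding particles supplies more antigen without changing that fraction. This is the probable, though unproven, reason that mixed surfaces typically give less signal than a serum's best peptide alone.

Call that best signal S and the mixed signal M, and define retention as R = M/S. If the blend's cutoff is T, detection requires R × S > T, or S > T/R. Strong responses usually have room to spare. Moderate ones often do not, so a moderate panel may shed twenty or more points of sensitivity. Counting everyone who was positive on any individual peptide therefore promises too much.

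The procedure follows from this inequality.

1. Order the peptides by strength and recognition frequency, giving little credit for borderline positives.
2. Load only the strong ones, from several proteins where possible, each at the total concentration divided by N.
3. Measure blended and single-peptide particles with the same sera, conjugate and substrate, including weak sera and those recognizing one peptide. Subtract each serum's reading on peptide-free particles, and determine T for each blend from controls.
4. Compute R for every serum, summarize weak reactors separately, and mark patients with S below T divided by typical R as vulnerable.
5. Admit a moderate peptide only if net detection improves at matched specificity.
6. Confirm on independent sera against separate testing and the leading single peptide. If losses remain unacceptable, keep the peptides on separate particles or seek stronger epitopes.

Findings on small blends conflict between laboratories, so measure R on this analyzer instead of assuming a value.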